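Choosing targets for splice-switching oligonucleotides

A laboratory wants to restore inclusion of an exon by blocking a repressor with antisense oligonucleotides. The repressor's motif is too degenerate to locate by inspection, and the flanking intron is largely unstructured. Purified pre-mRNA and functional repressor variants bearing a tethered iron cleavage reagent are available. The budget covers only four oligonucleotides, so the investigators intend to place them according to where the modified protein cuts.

The designs can be no better than the contact map. With purified components, the repressor also cuts around incidental sites, and oligonucleotides may be wasted on them. Dilute nuclear extract can make the preferred contacts clearer in spite of its scavengers, probably by covering competing sites with other proteins.

Buffered, snap-cooled RNA (0.1 µM) is supplemented with splicing-competent extract (9%), ATP (1 mM) and creatine phosphate (20 mM). Conjugate is supplied in approximately tenfold excess (0.9 and 1.2 µM). After 30–45 minutes at 30°C, samples are chilled, cleaved on ice for 10 minutes with fresh ascorbic acid (5 mM) and peroxide (0.025%), and quenched. Primer extension bands are normalized to invariant background and divided by those of a mock-conjugated cysteine-free control in the same extract.

Because supporting evidence is narrow, an extract-free titration should be run alongside and the condition with higher reproducible ratios retained. Candidate regions have ratios of at least 2 and lose cleavage when the site is mutated. Each still requires a splicing assay, since even a strong contact may be dispensable for repression.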